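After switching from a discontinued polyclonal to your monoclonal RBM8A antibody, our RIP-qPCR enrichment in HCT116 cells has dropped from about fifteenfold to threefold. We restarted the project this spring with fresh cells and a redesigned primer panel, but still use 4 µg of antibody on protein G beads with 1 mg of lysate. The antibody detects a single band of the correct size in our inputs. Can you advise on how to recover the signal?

Please check the primer panel first, since it changed along with the antibody and is quickest to test.

- Run the old and new primers on the same cDNA and compare percent input. Replacing an intronless reference with a spliced one, which also carries RBM8A, would collapse apparent enrichment. If so, restore the original reference for comparison with your old data. Even intronless references may be weakly bound, depending on transcript and protocol, so check each amplicon against a matched IgG IP and use that as background.
- If both panels give low recovery, blot the eluate, because an input band doesn't demonstrate IP performance. If RBM8A is weak, check isotype compatibility with protein G and titrate 2 to 10 µg of antibody.
- If RBM8A comes down without eIF4A3, the epitope is probably hidden in the assembled complex, so switch to another clone or a RIP-validated eIF4A3 antibody.

If both proteins come down, check RNA integrity and use fresh RNase inhibitor and DNase.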